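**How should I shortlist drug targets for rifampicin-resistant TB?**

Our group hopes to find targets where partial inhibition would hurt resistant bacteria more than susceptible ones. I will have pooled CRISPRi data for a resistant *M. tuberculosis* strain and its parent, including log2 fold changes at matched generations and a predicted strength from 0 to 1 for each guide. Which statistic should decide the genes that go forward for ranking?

Use two statistics, the area between the strains' curves and the difference in fitted fitness at zero guide strength, and advance genes called by either. Area can pass over genes that are very vulnerable in the parent and more so in the resistant strain, as some show no dose response. Those are targets you would want to consider.

Without filtering out flat, depleted genes, run a Bayesian fit of f(s) = B/(1 + exp(−H(s − M))) per gene and strain, with strength s, plateau B, steepness H and midpoint M. Permit negative M and don't fix f(0). Then calculate area and f_resistant(0) − f_parent(0). A negative difference predicts that minimal knockdown costs the resistant strain more. One 95% posterior interval excluding zero is sufficient.

Many zero-strength-only hits could reflect shaky intercepts. Look for several raw weak guides whose between-strain gap consistently exceeds that of comparably depleted guides in uncalled genes.

Take the whole union into your ranking as candidates, each tagged with the score that found it.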